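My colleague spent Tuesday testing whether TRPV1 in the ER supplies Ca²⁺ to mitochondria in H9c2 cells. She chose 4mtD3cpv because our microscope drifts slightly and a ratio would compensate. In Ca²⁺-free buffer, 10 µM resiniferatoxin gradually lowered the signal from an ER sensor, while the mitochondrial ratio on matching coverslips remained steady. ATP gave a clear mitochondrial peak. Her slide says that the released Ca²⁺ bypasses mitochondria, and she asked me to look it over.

That conclusion needs a more sensitive probe. A slow leak, partly recaptured by SERCA, can raise matrix Ca²⁺ too little for 4mtD3cpv even when ATP registers clearly. She should repeat with mito-R-GECO1, keeping the 10 µM dose and imaging every 5 seconds from baseline through the first several minutes. Waiting half an hour can reverse the effect. She should then compare background-corrected fractional brightening, (F − F₀)/F₀, against vehicle. Support for this choice is limited, and alkalinization can mimic a rise, so she should measure matrix pH alongside it.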